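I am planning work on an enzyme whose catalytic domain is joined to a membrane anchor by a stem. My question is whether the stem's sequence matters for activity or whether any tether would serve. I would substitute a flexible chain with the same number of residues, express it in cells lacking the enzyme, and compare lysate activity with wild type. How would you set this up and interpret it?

Build a second replacement with about half as many residues from the start. Keeping the count constant looks like the fair comparison, but it can create a deficit of its own. Overexpressed human FUT8 loses about half its activity per amount of enzyme with a count-matched glycine-serine linker, keeps all of it with a roughly half-length one, and has almost none with a minimal one. That pattern is established for FUT8, so for your enzyme half length is a first guess.

Express both replacements, wild type and empty vector in your knockout cells, in three independent transfections. Divide each lysate's activity by its amount of enzyme, including clipped forms.

If the matched linker comes close to wild type, keep it. If it falls short and the shorter one clearly wins, prefer the shorter one. That result shows that linker choice contributes to the deficit, without showing how. If both fall short, try further lengths, another spacer or partial deletions before calling the sequence essential. Once any replacement reproducibly equals wild type, report that the native sequence is unnecessary for activity under those conditions.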